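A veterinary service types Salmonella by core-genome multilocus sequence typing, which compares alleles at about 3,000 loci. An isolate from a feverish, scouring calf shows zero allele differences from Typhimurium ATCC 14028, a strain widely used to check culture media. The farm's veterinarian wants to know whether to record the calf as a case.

**Does the identical profile establish a laboratory origin?**

No. Descendants of this strain circulate outside laboratories and can have the same core alleles as stocks.

**What evidence helps establish the origin?**

Check which controls each handling laboratory used and when, review herd exposures, and culture fresh faeces independently. Outside the typed loci, engineered markers indicate laboratory origin, while newly acquired natural plasmids or prophages favour outside circulation. Finding neither is uninformative.

**How should the calf be recorded meanwhile?**

It remains a provisional case, source unresolved, unless independent evidence indicates contamination.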